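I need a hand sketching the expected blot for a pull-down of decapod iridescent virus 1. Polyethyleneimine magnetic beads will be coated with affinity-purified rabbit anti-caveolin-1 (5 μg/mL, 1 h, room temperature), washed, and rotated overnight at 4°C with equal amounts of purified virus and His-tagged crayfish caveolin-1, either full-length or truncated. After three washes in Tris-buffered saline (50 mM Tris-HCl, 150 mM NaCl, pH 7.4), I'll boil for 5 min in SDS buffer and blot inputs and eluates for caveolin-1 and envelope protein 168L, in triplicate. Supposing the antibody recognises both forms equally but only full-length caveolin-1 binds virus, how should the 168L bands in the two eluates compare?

The 168L band will track caveolin-1 binding only if virus has no other efficient route onto the beads, so the bead surface is the first thing to consider. Polyethyleneimine is strongly positively charged at pH 7.4, while virions generally carry a net negative surface charge. That attraction is why these beads are used to concentrate viruses without any antibody.

Would your coating or washes suppress it? Antibody at 5 μg/mL is unlikely to mask a branched, highly charged polymer, and there is no blocking step. Purified virus brings little competing protein and has all night to adsorb. A particle this large makes many electrostatic contacts at once, so three washes in 150 mM NaCl are unlikely to remove it. Boiling in SDS will then release 168L whichever way the virus was held. Both samples share this background, but it could capture much of the input, leaving little room for specific binding to add anything.

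To see the real difference, switch to protein A/G beads or antibody covalently coupled to a low-binding surface, and block with BSA. Include virus with beads alone, with antibody-coated beads lacking caveolin-1, and with control rabbit IgG plus caveolin-1. Once those lanes are nearly blank, full-length protein should give a clear 168L band and the truncated form only background.

For the protocol as written, sketch matching inputs, comparable caveolin-1 bands in the eluates with the truncated form running lower, and a substantial 168L band in both eluates. The two 168L bands will probably be similar, with the full-length lane perhaps somewhat stronger, even though only full-length caveolin-1 binds the virus.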